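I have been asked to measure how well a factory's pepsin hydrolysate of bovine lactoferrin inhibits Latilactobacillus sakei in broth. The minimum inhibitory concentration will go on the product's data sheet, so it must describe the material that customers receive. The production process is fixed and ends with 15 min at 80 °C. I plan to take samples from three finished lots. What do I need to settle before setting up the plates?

The heating catches my eye. Against at least one L. sakei strain, a heat-stopped digest is about twenty times less potent than one stopped by gradually adding 1 M NaOH to pH 8.0. If I were asking how active this digest could be, I would use the NaOH stop.

But customers receive the heated material, and the process is fixed. Any potency it gives up belongs in my figure, and an unheated version would describe a product nobody can buy. I will assay the three lots as manufactured and report those values.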